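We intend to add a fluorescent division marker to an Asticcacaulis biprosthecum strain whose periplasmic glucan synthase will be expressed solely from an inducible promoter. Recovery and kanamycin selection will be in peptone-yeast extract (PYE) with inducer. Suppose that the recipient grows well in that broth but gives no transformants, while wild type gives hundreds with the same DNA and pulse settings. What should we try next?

A bad plasmid preparation would be most people's first thought, but the wild-type colonies would clear it. Notice instead that the recipient has a protective function under artificial control, and has shown its health only in undisturbed growth. Being pulsed and selected is a harder test, and a medium that suffices for one may not suffice for the other.

Since these glucans help the envelope cope with low osmolarity, your transformants could be dying in dilute PYE. You might then report a lethal interaction between the marker and the synthase when none exists.

I would change the medium before scaling up. Caulobacter crescentus OpgH depletion strains grow normally in PYE with inducer, but need M2G minimal medium with inducer both for their construction and for adding reporters. The explanation is probably osmotic, and its reach into your species is untested. Once you know that the recipient grows in induced M2G, prepare cells in it and split one electroporation between the two media. Keep inducer in every recovery broth, selection plate and restreak, and wait at least three to five days. If colonies arise only on M2G, make all further derivatives there.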